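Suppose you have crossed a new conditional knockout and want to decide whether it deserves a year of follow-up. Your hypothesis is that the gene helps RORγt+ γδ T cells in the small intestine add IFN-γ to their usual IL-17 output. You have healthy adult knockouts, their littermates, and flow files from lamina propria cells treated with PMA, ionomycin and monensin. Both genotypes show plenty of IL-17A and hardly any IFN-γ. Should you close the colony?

You cannot decide from those files. Even fully capable cells of this kind make almost no IFN-γ with that stimulus, so your controls left no room to see a defect.

Repeat the experiment, first giving the cells 3 hours in mouse IL-23 at 40 ng/mL, in complete medium at 37°C with no transport inhibitor. Then add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop, which supplies monensin. After another 3.5 hours, wash in cold PBS and stain. Run unprimed and monensin-only wells for every mouse.

Why don't we use IL-12, the textbook IFN-γ inducer? It reveals fewer producers here, and it mainly misses those making both cytokines, the very cells your hypothesis concerns. The evidence for that gap is limited, so measure it in a paired well with IL-12 at 20 ng/mL.

Express double producers and IFN-γ single producers as percentages of live RORγt+ γδ T cells, and subtract the monensin-only background. Once the littermates show clear double producers, you can compare genotypes and decide about the colony.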